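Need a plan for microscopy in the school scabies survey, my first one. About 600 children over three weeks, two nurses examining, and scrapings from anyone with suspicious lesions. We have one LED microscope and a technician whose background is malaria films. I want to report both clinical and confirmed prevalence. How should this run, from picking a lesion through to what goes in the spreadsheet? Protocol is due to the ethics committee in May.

I would classify every child using the 2020 International Alliance for the Control of Scabies (IACS) criteria and read mineral oil scrapings on site. Forty children a day is manageable, though at 10 to 15 minutes a slide, microscopy could become the bottleneck. Beforehand, train both nurses with a dermatologist and run a pilot day. Your technician needs practice on known positives and images of fragments, using low power and a partly closed condenser diaphragm.

Record itch and contact history, then examine hands, wrists, elbows, feet and other agreed areas privately. Choose up to three intact burrows or fresh, unscratched papules. A dermatoscope is worth borrowing, since it shows the mite as a dark triangle at the burrow's end. Put oil on a sterile number 15 blade, scrape six or seven times to lift the roof, transfer to a labelled slide and add a coverslip. Adhesive tape is an alternative for frightened children, but record it separately.

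Scan the whole coverslip the same day with the 10x objective, using 4x for orientation and 40x for details. Mites are about 0.3 to 0.4 mm long. Blades cut them apart and hatching breaks shells, so pieces may be the only evidence. Define five findings:

- Mites, with mouthparts and most of the body
- Eggs, with complete shells
- Mite fragments, meaning mouthparts, legs or body pieces with spines or bristles
- Eggshell fragments, meaning V-shaped split shells, boat-shaped halves, slivers or scraps
- Faecal pellets, in piles only

Photograph positives, and have an experienced reader check those and 10% of negative slides. Pellets alone, slivers and scraps resemble artefacts, so require two experienced readers to agree.

Give each child one row with ID, date, school, class, age, sex, examiner, recent treatment, itch, contact history, lesion type and distribution, impetigo, IACS category before microscopy, sites scraped, a column for each finding, and treatment. Keep negative, inadequate, refused and not indicated as separate codes.

Report clinical and confirmed prevalence over all children examined, with 95% confidence intervals allowing for clustering. State that clinical prevalence includes clinically diagnosed children later confirmed, list suspected cases separately, and present confirmed prevalence as a minimum. Give it for mites, eggs or pellets, as IACS lists, then with fragments added, noting how many positives rest only on slivers or scraps.

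For ethics, cover parental consent, child assent, chaperones, photographs, confidentiality, sharps and referral. Budget to treat cases and their households regardless of microscopy, usually with 5% permethrin repeated after seven days.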